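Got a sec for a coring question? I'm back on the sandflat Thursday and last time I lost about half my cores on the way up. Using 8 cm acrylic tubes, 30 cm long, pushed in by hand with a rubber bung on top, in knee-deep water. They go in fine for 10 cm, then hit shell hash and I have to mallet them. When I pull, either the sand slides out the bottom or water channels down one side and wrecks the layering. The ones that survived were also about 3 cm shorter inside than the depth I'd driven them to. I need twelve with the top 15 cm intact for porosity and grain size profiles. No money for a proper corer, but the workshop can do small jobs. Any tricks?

Dig them out instead of pulling, because suction under the tube is probably what's stealing your sand. Drive with the top open, fill to the brim with water, then bung tightly. Dig down alongside, slide a thin plate under the end, and lift upright, capping the bottom while it's still underwater. An expanding plumber's test plug seals better than a bung.

The shortening and channelling most likely come from shell catching on the rim, plus the hammering. Have the workshop bevel the outside edge or, better, fit a thin, sharpened stainless cutting shoe. A clamp-on handle lets you lean on the tube with small twists. If you must mallet, use a vented cap and a few firm blows, since repeated tapping repacks sand. Stop at about 20 cm, leaving a sacrificial plug below your 15.

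Before digging, compare sediment levels inside and out, and redo any core that's down more than about a centimetre. Shortening is rarely uniform, so you can't reliably correct porosity for it. If the shell still wins, shift half a metre, or keep that core for grain size only.

Take sixteen or so tubes and aim for lowest water. Slice on shore into preweighed, sealed pots, siphoning off the overlying water first, because sand settles and drains on the drive home.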